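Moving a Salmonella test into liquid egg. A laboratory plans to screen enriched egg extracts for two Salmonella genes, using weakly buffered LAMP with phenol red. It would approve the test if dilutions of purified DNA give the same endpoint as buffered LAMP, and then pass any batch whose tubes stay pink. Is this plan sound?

Most people start with purified DNA, but it cannot show how colour behaves in egg. In autoclaved shrimp, one Vibrio primer set that passes this check can amplify without clearly turning xylenol orange, while other targets read correctly. Egg assays might share that weakness.

Add 1 to 10,000 CFU per 2.5 g, in tenfold steps, to replicate Salmonella-free portions, leaving others unspiked. Enrich and extract normally, then compare each gene's colour and qPCR limits on the same extracts. Do not pass a batch without qPCR confirmation for any gene that falls short or remains unvalidated.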